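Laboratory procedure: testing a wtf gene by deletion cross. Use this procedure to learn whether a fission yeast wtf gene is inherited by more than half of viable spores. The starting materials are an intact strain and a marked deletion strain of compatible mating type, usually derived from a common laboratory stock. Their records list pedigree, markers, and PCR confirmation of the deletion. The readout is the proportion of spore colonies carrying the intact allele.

1. Do not accept pedigree as proof of matching wtf genes. Gene conversion in a routine cross can turn a paralog into a suppressor that weakens or hides drive. How often this happens is unknown.
2. Rank paralogs by protein similarity to the target's poison. Prioritize antidote-only genes, which lack the short transcript or its start codon near exon 2. Keep imperfect matches, because a short copied tract can change their specificity.
3. Sanger-sequence the whole target locus and each candidate in both actual parents, using unique flanking primers. Gels miss substitutions, and short reads can map to the wrong paralog.
4. Align each allele to the reference, the other parent, and the driver. Check the last exon, repeat counts, and C-terminal residues, since these can determine rescue.
5. Replace a suspect stock with a verified one, or delete the locus in both parents. Compare crosses with and without it, because similarity does not prove suppression.
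6. If drive is absent, test a single integrated copy against empty vector in a divergent isolate, because this screen cannot find unrelated suppressors.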